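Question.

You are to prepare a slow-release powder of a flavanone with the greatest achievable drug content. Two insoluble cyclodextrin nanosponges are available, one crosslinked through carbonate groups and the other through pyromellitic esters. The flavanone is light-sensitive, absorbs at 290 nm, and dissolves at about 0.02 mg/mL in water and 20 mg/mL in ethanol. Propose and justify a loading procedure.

Model answer. The solvent has two jobs, bringing the guest to the host and favouring its capture, and here they conflict. Where the host is a solid network, delivery probably counts for more, because undissolved material cannot travel into it. Water favours cavity binding but carries a thousandth as much flavanone as ethanol can. Choosing it by habit, and keeping only the freeze-dried supernatant, would probably leave much of the carrier's capacity unused.

Soaking in concentrated ethanolic drug and collecting the solid can yield about tenfold higher loading, provided that the polymer tolerates it. Test a little of each in absolute ethanol. The carbonate is the better prospect, since pyromellitic networks can turn sticky and unusable.

Stir the surviving polymer at 5 mg/mL in 10 mg/mL flavanone for 48 hours in the dark, filter, and dry for three days at 25 °C. As the supporting evidence is limited, include water and 50% ethanol batches with the same recovery. Extract 20 mg of each in 10 mL ethyl acetate, assay by UV, and select on drug mass per carrier mass.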